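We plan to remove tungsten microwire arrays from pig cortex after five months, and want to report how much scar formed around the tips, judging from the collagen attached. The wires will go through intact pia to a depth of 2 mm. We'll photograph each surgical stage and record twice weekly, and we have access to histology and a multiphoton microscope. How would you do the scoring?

Before choosing an instrument, notice that you're inferring what something is from a trait that it may share. Everything with that trait then lands in your category, however precise the measurement. The usual PCR for typing Listeria does this: strains of other serotypes can give the 1/2b bands, and repeating the test just repeats the mistake.

For you the trait is collagen, which healthy pia has as well as scar. With human cortical arrays, pia can come out on the device and cover tips that had been in the brain. I can only suspect this for microwires in pigs, but it would push your scar scores upward, whether you used a collagen stain or a laser.

To find out, make sure that your photographs show the surface vessels before insertion and the array's orientation afterwards. Take second-harmonic stacks of the whole explant before cleaning it, and keep the vessels in the images. Trace them looking at the tips, flip the tracing, and fit it to the first photograph. Original pia should match, and fit worse when rotated. Then consult those wires' recordings. Large spikes late in the study would suggest that they penetrated and picked up pia on leaving. Omit matched tissue from scar scores, and if no vessels show, report collagen-rich adherent tissue of undetermined origin.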